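When several processes feed one measurement, giving one of them all the credit makes it look too large, especially if its real share is small.

Take bacteria grown with Congo red. Their polysaccharide binds the dye, so you spin the culture and measure how much colour has gone. But gentamicin in the medium brings dye down as well, and a tube without cells may not lose the same amount.

Or take protein aggregates, collected from tissue as whatever survives gentle detergent washes. For a protein that binds actin, most of that residue is probably healthy material clinging to the cell's skeleton. The signal can even drop while aggregates become more common.

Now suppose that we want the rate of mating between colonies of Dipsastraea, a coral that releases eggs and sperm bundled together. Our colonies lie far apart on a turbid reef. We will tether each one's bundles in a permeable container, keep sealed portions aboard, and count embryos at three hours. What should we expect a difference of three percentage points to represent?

Once again, two routes may lead into one tally. Outcrossed embryos match the bound dye and the true aggregates, while selfed embryos match the precipitate and the healthy protein. We would err towards believing that these colonies can still reach each other.

In the related Platygyra, a few percent fertilisation can be nothing but selfing, even with negative sealed controls, and selfing can be delayed beyond three hours. For our coral this is a suspicion, which only offspring genotypes can settle. So add a six-hour count, isolate early embryos, and rear them to larvae. Compare them with the adults at several hundred SNPs. Selfed larvae should carry only maternal alleles and retain about half their mother's heterozygous loci. Count only those with another parent's alleles as outcrossed.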